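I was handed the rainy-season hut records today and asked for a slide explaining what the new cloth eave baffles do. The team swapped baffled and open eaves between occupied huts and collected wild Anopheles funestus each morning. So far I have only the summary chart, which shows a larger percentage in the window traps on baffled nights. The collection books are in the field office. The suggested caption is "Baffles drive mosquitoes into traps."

I need those books first. An emptier room, perhaps because baffles hinder entry, would produce this chart without one extra mosquito trapped. I will calculate baffled-to-open ratios for trap, room and total counts, with intervals, accounting for hut, sleeper and date. More trapped with an undiminished total would make diversion plausible. A flat or falling trap catch with fewer in the room would show no demonstrated gain. Experience elsewhere is inconsistent, so I must check which pattern is ours. Meanwhile, my caption will read, "The higher percentage does not establish better trapping."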